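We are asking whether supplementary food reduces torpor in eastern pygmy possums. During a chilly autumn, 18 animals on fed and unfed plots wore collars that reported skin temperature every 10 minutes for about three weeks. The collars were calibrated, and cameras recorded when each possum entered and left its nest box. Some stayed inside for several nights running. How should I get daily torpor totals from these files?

Your totals will depend above all on what you take as each possum's normal temperature. An animal that stays in for days may be torpid so often that its most common reading is a cold one. Its collar may also still read low just before it leaves. Using either value would undercount torpor in the animals that use it most, and could mask an effect of feeding.

1. Combine all three weeks of valid readings for each possum, so that warm spells contribute whenever they happened.
2. Find the 80th percentile and subtract 3°C. If the percentile were 34°C, the threshold would be 31°C.
3. Overlay both values on every trace, and spend most of your care here. The percentile must sit within the warm spells, which need to fill more than about a fifth of the record. Flag animals with implausibly low thresholds or long cold periods classed as normal, and see whether they cluster in one treatment.
4. Count two or more successive readings under the threshold as torpor.
5. Run each day from the last entry into the box until the next exit, using midnight to midnight when the animal stays in. Discard days with over 60 minutes missing.
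6. Add up each day's torpid minutes and note its lowest reading.
7. Retain flagged animals, presenting their totals as lower bounds. Then rerun the analysis without them, with a higher percentile, and with different margins. Ask whether the daily lows point to the same feeding effect.

This is a working rule from bats, and neither its constants nor the safeguards in step 7 have been validated. It cannot recover a normal temperature from an entirely cold trace. Because a collar only approximates body temperature, confirming the threshold would mean recording core temperature or metabolic rate alongside it.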